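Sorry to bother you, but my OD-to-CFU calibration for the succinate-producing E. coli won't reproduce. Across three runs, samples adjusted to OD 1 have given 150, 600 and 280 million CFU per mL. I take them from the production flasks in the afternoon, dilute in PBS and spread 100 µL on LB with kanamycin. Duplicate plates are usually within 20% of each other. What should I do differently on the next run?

My best bet is that the cultures are in different states each afternoon. OD counts dead cells too, and acid buildup and changing cell size can shift CFU per OD severalfold. Your duplicates make spreading an unlikely cause, but don't test the dilutions if they share a series.

Next run, sample at a fixed time after inoculation or induction and record the pH. Alongside, test an exponential culture at OD 0.4 to 0.6. Make three independent dilution series from each and plate within 20 minutes, with and without kanamycin.

Cells stressed by their product can take days to form colonies, so both duplicates could read low overnight. To check whether yours do, mark the overnight colonies, bag the plates at room temperature and recount daily, allowing five days or so. Once two days pass without new colonies, compare the final counts.

- If the series agree but production samples give fewer CFU per OD, culture state is the likely cause. Calibrate separately for each stage you need.
- If the series disagree, suspect mixing or clumps. Check under a microscope, vortex every tube, and transfer 100 µL into 900 µL with fresh tips.
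- If plain LB gives more colonies, you have stressed cells or, if the marker is on a plasmid, plasmid loss. Patch those colonies onto kanamycin, where recovered cells will grow and plasmid-free ones won't.

Read OD diluted to between 0.1 and 0.4. If your medium contains solid carbonate, dissolve it with dilute HCl in the OD aliquot only, since it inflates readings.

If matched production samples still vary, use OD for biomass and plate whenever you need viable counts.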